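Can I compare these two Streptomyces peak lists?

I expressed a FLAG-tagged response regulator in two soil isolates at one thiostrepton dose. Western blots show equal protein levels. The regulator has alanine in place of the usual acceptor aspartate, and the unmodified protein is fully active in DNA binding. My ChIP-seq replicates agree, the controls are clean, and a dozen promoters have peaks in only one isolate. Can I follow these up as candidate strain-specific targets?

That alanine is the key detail, because your protein lacks the usual phosphorylation site and binds without modification. When binding depends on phosphorylation, equal protein levels can conceal roughly fivefold differences in phosphorylated fraction, hiding sites in either strain. That calls for two inducer doses and Phos-tag measurements, although results across labs are mixed and you should check it for any such regulator.

Here, your single dose is appropriate. Apply identical thresholds, compare enrichment site by site, and recheck missing peaks at a relaxed cutoff. Then inspect the remaining candidates for absent genes or promoter changes.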